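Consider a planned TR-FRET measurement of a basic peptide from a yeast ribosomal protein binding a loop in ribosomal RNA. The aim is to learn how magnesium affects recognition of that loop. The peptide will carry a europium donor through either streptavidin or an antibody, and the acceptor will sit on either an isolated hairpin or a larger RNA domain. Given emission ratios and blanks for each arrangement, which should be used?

Write the ratio as R = B + S + N: background, site-dependent signal and site-independent signal. Subtracting blanks leaves S + N, so maximizing brightness rewards either. An identically labeled binding-site mutant leaves approximately B + N, which exposes S by difference.

For Tat-TAR, streptavidin detection and full-length RNA make N large. For this yeast pair, N must be measured.

Before optimizing, therefore, mutate each partner in turn. Choose an arrangement where both mutants approach B, excess unlabeled wild type competes, and unlabeled mutants don't. If none qualifies, change the detection or RNA and retest.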